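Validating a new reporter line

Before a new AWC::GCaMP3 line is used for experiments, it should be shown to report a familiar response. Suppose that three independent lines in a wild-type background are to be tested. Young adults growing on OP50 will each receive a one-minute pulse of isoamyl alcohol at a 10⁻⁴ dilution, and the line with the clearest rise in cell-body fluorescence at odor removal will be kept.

The customary procedure is to pick a worm from the lawn and record at once, but this can condemn a perfectly good line. Adults handled that way show no evident rise when the pulse ends, while adults first kept away from food respond. Raising the odor concentration tenfold does not solve the problem, as the peak is also missing at 10⁻³.

Since laboratories have not all obtained the same result, begin with a local comparison. Move adults of one line to plates without bacteria, and image about ten after each of several waiting periods. During the same session, image about ten directly from the lawn. There is no firm figure for the wait, so let the consistency of the responses guide the choice.

Write down when each worm leaves food and when its pulse begins, so that minutes spent in the device are counted. Stagger the transfers, or the last line tested will have fasted longest. If the pilot favors food deprivation, test all three lines at the chosen interval and keep the one with the clearest signal under those conditions.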